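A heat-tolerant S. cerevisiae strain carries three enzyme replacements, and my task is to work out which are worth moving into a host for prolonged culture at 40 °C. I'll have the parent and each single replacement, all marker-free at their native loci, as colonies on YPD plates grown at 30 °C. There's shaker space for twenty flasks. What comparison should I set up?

Plasmid loss in rich medium would be the standard concern, but these changes are all chromosomal.

What needs thought is that I want a lasting property from cells assembled under easier conditions. Physiology lags behind circumstances, so different genotypes can coast along together for a while. I remember that deleting a vitamin A receptor in mice already fed the vitamin leaves plenty of its target protein for weeks, possibly left over from before. Dependence on the receptor gets underestimated.

My plates are like that vitamin-rich feed. All four strains may enter the heat stocked with serviceable enzymes and lipids. That mechanism is unproven, but the practical point stands: a thermotolerance benefit can fail to show during the first day or two at 40 °C. With one growth curve, I could label a useful replacement dispensable and leave it out of the new host.

Serial transfer is the method, then. Five colonies per strain will found twenty lineages, each in 20 mL of YPD at OD600 0.1, shaken at 200 rpm and 40 °C. Every 24 hours I'll read them and restart at 0.1, transferring a volume of 0.1 × 20 mL divided by the measured OD600. I'll book seven passages, with room to extend, since each replacement may settle at its own pace. When none is drifting, I'll compare each strain with the parent, using lineage averages from the last three passages.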